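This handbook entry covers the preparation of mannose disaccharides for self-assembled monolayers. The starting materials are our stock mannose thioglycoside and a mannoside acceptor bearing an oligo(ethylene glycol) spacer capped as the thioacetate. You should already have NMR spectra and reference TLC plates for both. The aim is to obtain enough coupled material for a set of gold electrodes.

1. Put the partners in separate flasks. Adding NIS/TfOH or sulfenyl chloride/AgOTf to their mixture can yield almost nothing, apparently because the spacer's thioester also reacts.
2. Start small, since evidence across linkers is sparse and some activated donors decompose quickly.
3. Stir the donor (0.1 M, dry dichloromethane) with activated 4 Å sieves for 30 minutes to remove water. Cool to −78 °C to preserve the coming intermediate.
4. Add 3 equivalents of AgOTf in 1:1 ether/dichloromethane and, after five minutes, 1.0 equivalent of p-toluenesulfenyl chloride. Exact dosing leaves none over for the thioester.
5. **Do not continue until the color has faded and TLC shows the donor is gone.** Exhausting the promoter is what makes yields near 70% possible.
6. Add 0.9 equivalent of acceptor solution slowly down the wall so that it arrives cold, then warm to −20 °C over an hour for coupling.
7. Once it is consumed, neutralize with diisopropylethylamine and remove solids on Celite.
8. Confirm the mass and surviving thioacetate, because side reactions also consume acceptor.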